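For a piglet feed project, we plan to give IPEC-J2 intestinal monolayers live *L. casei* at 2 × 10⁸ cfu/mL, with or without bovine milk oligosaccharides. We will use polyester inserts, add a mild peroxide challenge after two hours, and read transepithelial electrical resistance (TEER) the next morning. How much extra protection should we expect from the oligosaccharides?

You are supplementing an organism that starts crowded and has hours to grow. Populations near capacity tend to finish alike however they are fed, so I suspect you will see little difference, and might wrongly dismiss the oligosaccharides.

That may partly explain why *L. rhamnosus* with milk oligosaccharides protects T84 cells against toxin A near 10⁵ cfu/mL but fails above 10⁷. It cannot tell us the size or position of any peak under peroxide.

To find out, start near 10⁵ and test tenfold steps from 10³ to 10⁸, with and without oligosaccharides, all challenged. Include oligosaccharides alone, and look for a dose where the combination beats the sum of its parts. Don't let pH or unchallenged TEER choose for you, because protective cultures can reach pH 5, and overdosed monolayers can seem sound until stressed.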